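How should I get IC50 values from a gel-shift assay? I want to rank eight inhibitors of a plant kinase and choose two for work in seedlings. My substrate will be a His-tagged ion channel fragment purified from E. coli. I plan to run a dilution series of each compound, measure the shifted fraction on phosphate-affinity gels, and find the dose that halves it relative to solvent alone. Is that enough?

You need to know how much substrate is shifted before the reaction starts. A His-tagged fragment of the channel KAT1 comes out of E. coli already partly phosphorylated, with no kinase domain of its own, and yours may too. A kinase inhibitor cannot remove existing phosphate. Any starting shift therefore puts a floor under your curves, so that complete inhibition looks partial and halving the raw signal takes too high a dose, or never happens.

1. Incubate aliquots of substrate with and without alkaline phosphatase. Run both on a gel with 50 µM Phos-tag acrylamide and 100 µM MnCl₂, and on an ordinary gel to check loading.
2. If there is one band that phosphatase does not move, use the protein as purified and go to step 5. A slow band that gives way to the fast form indicates existing phosphate.
3. In that case, treat the batch with alkaline phosphatase for 6 hours at 37 °C in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂, to increase the unphosphorylated form.
4. Remove the phosphatase, since it would work against your kinase. One option for your His-tagged protein is to repurify on Ni-NTA beads and dialyze.
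5. Run all dilution series with that one preparation. Include a solvent-only reaction, a no-kinase reaction and a sample stopped at time zero. Keep these after treatment too, as some phosphate might remain.
6. For each lane, calculate F = slow/(slow + fast). The no-kinase value should agree with the time-zero value, and the solvent value should be well above both.
7. Calculate remaining activity as (F with inhibitor − F at time zero)/(F with solvent − F at time zero), and fit it against concentration.

Take each IC50 where the corrected activity reaches one half, and choose your two compounds from those values.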